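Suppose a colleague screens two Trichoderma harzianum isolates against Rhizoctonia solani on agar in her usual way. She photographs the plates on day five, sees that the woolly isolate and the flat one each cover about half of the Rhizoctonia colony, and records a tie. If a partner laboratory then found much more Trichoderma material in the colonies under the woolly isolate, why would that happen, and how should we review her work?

Her photographs show area but miss thickness and buried growth. Thicker aerial growth can put more Trichoderma into the same area. That is known, on thin evidence, for an engineered T. guizhouense strain against Alternaria and Fusarium, so here it is only a possible explanation. Spores may contribute, and a role for buried growth is unproven. She should measure coverage by image analysis on three or four plates per isolate, extract DNA from each whole Rhizoctonia colony with its overgrowth, and count Trichoderma copies by validated absolute qPCR with specific primers. If the measures disagree, she should report both.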